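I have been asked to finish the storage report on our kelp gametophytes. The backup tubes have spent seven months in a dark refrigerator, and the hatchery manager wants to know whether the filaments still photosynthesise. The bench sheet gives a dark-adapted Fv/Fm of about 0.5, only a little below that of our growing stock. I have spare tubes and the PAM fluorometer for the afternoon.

My first thought is to approve them, since the ratios are so close. But Fv/Fm gives the potential efficiency of whichever photosystem II units still fluoresce. Stored cells can keep that signal with no measurable electron flow in the light, so I need a rapid light curve.

I will dark-adapt stored and growing filaments for ten minutes, read Fv/Fm, and then apply nine increasing 20-second light steps, reaching high enough to saturate the growing stock. Each irradiance E gives a yield, Y = (Fm′ − F)/Fm′, and a relative electron transport rate, rETR = 0.5 × Y × E. If the backups respond, I can call them active and compare their maximum with the stock's. If they stay at zero while the stock and a filtered seawater blank read properly, I will report transport as undetectable.

The evidence for this mismatch is narrow, and I cannot assume kelp shows it. Nor would I discard unresponsive tubes before repeating the curves over at least a week in good growing conditions. For now, the report can say only that variable fluorescence persists.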